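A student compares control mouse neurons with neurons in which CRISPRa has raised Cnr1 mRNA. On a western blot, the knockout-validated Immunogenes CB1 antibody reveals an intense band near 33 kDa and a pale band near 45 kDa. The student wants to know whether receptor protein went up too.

**How do these signals arise after activation?** The antibody detects two species that respond differently. Typically, 45 kDa increases two- to fivefold while 33 kDa stays level, so the intense band or the total conceals upregulation.

**What should the student calculate?** For each unsaturated band, divide its loading-corrected signal by its own control average. Preselect 45 kDa as the readout and report both.

**Does knockout validation guarantee a response?** No, it shows only gene dependence. Even this pattern is inconsistent across labs, so the student should check it in independent samples.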